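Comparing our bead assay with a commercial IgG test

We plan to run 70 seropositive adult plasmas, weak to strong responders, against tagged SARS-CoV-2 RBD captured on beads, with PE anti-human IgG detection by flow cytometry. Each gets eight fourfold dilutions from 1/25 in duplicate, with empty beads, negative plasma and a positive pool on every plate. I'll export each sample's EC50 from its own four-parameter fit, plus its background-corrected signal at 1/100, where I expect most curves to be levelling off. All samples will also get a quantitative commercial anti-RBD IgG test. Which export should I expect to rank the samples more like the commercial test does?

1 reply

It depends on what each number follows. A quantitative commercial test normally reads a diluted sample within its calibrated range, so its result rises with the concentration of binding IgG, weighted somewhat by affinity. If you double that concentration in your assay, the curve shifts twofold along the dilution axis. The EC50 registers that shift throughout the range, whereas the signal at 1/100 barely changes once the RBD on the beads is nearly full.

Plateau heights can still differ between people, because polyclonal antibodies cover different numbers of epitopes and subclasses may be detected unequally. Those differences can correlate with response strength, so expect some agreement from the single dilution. The deciding question is how large those height differences are, because an individual fit throws them away. Shrink a whole curve a hundredfold and its EC50 stays put. Their size can't be predicted from binding theory, and has had to be measured experimentally with tag-captured antigens on beads. There, plateaus can differ by orders of magnitude and track antibody level, while EC50 may follow a quantitative test only weakly. That experience is limited, and the cause is unsettled.

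I'd therefore expect the 1/100 signal to rank your samples more like the commercial test, with EC50 at risk of overrating low, flat curves. Overlay your first plate's curves without rescaling to confirm that their tops really differ.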